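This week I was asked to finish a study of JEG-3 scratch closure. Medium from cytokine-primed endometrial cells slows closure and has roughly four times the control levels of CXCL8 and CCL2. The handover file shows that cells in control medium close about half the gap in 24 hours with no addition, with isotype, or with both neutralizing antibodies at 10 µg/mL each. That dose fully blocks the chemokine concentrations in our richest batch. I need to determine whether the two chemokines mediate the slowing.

Control closure is unchanged under full blockade, and that settles my design. Saturating antibody misleads when cells depend on baseline chemokine to move, because it then trades an excess for a deficiency and masks the rescue. That dependence would have appeared as slower closure in control medium. With half the gap closed, the assay had room to reveal it.

I'll therefore go ahead with the single saturating dose, as there is no reason to search for a partial one. I'll use 10 µg/mL of each antibody, individually and combined, in primed and control medium. Isotype wells will carry the same total IgG, serum will serve as the positive control, and I'll repeat the plate with independent batches.

From percentage closure at 24 hours, I'll work out rescue as (primed with antibody − primed with isotype)/(control with isotype − primed with isotype). A value near 1 would mean that the blocked chemokines account for most of the slowing. If it stays near zero with both antibodies present, I'll accept the negative result and turn to other mediators.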